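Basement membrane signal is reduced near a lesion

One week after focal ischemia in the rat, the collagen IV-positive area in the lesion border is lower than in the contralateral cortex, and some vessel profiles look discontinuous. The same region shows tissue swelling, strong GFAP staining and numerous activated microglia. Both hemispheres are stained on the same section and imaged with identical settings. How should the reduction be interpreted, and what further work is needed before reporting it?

The finding should be treated as reduced collagen IV-immunoreactive area, which does not yet establish vessel loss. Basement membrane degradation is plausible after ischemia, but collagen IV often increases in the border by one week, so several explanations need separating.

- Swelling spreads vessels apart and probably contributes. Compare hemisphere sizes and normalize collagen IV to endothelial area. A preserved ratio with lower vessel density suggests dilution or loss of whole vessels.
- Protease activity may remove basement membrane from surviving vessels. Co-stain with RECA-1 and laminin, and examine confocal stacks at about 1 µm steps. Continuous endothelium with gaps in both matrix markers supports degradation, provided the antibodies can reach the matrix.
- In perfusion-fixed adult rat brain, heavily GFAP-wrapped segments can stain weakly for collagen IV even in healthy tissue and after pepsin, so a gliotic border could mimic matrix loss. Restricted antibody access is a possible but unproven cause. Compare gaps in GFAP-rich and GFAP-poor segments at matched depth and caliber, including in uninjured cortex.
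- Vessels may have regressed. Look for collagen sleeves lacking endothelium and reduced length density after correction for swelling.
- Detection may differ in injured tissue despite identical settings. Compare two or three pepsin digestion times on adjacent sections, include a no-primary control, and check that the result survives a range of thresholds.

The co-stain, with GFAP included, is the most informative first step. Define the border independently using GFAP or NeuN loss, analyze three to five sections per rat with the animal as the statistical unit, and include shams because the contralateral cortex can also change. A claim of degradation is stronger with immunoblotting or gelatin zymography, or electron microscopy if the gaps follow GFAP. Without such support, report reduced immunoreactivity alongside the degree of swelling.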